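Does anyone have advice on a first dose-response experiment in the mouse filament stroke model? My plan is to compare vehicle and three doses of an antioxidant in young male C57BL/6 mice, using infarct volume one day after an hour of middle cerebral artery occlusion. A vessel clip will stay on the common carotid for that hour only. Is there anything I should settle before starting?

Settle whether that clip adds a second stroke. In young Charles River C57BL/6 males, even temporary carotid closure can infarct the posterior cerebral artery territory, roughly doubling affected lesions, which could bend your dose curve. Labs get differing results, so have a blinded colleague check about 20 of your mice for hippocampal and thalamic infarcts. If none appear, carry on and keep checking. If some do, pilot an open carotid with a 1.5 mm filament coating, tying the pterygopalatine artery temporarily to maintain deep ischemia. Adopt this if those infarcts become rarer and Doppler flow still drops by over 80%.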